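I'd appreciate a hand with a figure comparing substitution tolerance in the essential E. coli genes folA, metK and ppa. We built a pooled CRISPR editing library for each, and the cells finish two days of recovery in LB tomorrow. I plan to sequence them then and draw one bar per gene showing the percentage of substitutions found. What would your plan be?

Sequence tomorrow, but keep the cultures going. Even after two days, lethal edits can be detectable, and some genes lose them more slowly than others, so your bars would be too tall by unequal amounts. Expand overnight, then passage in exponential phase for about 15 generations, sampling at the start and every five. At similar depth per variant, track the percentage of edits below about ten reads. Draw your bars from one generation at which that percentage has stopped climbing in all three libraries, extending the experiment if any of them lags.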